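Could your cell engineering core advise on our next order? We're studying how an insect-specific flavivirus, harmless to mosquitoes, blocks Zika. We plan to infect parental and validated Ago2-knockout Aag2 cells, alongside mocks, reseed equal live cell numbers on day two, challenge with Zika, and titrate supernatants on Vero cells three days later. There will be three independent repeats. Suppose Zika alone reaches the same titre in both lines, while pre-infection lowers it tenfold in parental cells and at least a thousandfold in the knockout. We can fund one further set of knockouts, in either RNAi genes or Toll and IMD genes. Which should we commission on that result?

Blocking gets stronger without Ago2, so Ago2-dependent silencing is not needed for the reduction in that line. The tempting next step is to suppose that more insect-specific virus accumulates and stimulates Toll or IMD more strongly. Before paying for that idea, I want to know what else could cost Zika another hundredfold.

Equal titres with Zika alone argue against the knockout simply being a poor host. The insect-specific virus should not replicate in Vero cells, so interference during titration seems a small risk. Three repeats should establish a difference this large, though they would also reproduce a systematic problem.

What bothers me is the assumption of harmlessness. It describes mosquitoes with working RNAi, which is one of the main defences keeping such infections benign. Without Ago2, the same virus could replicate enough to arrest or kill the cells. Reseeding equal live numbers on day two corrects for losses up to that point, but Zika is harvested on day five. Cells that exclude dye at reseeding could deteriorate over those three days, and a failing culture would yield little Zika without any enhanced immune blocking. Neither the mocks nor the Zika-only wells would reveal this, because the damage needs both the knockout and the first virus.

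I cannot say that this is happening, but it is plausible enough that I would not read the thousandfold drop as evidence for Toll or IMD. Nor does the result make a good case for further RNAi knockouts.

My advice is to commission neither yet. I would repeat the same schedule and measure live cell numbers and metabolic activity through harvest in every arm, including the insect-specific virus alone. If the pre-infected knockouts decline, the extra suppression should not guide the order. If they stay healthy, Toll and IMD is the better use of the money.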